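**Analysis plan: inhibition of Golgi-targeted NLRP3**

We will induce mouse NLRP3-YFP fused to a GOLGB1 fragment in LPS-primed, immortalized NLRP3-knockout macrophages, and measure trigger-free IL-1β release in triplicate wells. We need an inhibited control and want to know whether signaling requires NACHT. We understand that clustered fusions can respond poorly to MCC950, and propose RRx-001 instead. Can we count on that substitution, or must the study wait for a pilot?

The study can proceed. RRx-001 suppresses this fusion dose-dependently in these cells, whereas MCC950 inhibits it only mildly at up to 10 µM. That assurance covers dosing before induction, and we will not assume that it extends to reversing established activity.

Cells will receive vehicle or 0.1, 0.25 or 0.5 µM RRx-001, followed 30 minutes later by LPS and inducer. Supernatant IL-1β will be measured by ELISA at about 11 hours. The outcome will be 100 × treated/vehicle, calculated separately for every construct.

R258W cells will verify that the compound is active. Cells expressing a trimerized pyrin domain, which signals without NACHT, will set the dose ceiling. Concentrations that reduce their release will be excluded as suggesting effects on priming, viability or downstream events.

NACHT dependence will be judged from a Walker A version of the fusion, with loss of activity at matched expression showing that the domain is required. Weak inhibition by MCC950 will not count as evidence of bypass. The inhibited control will be the highest of these RRx-001 doses that spares the pyrin trimer.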